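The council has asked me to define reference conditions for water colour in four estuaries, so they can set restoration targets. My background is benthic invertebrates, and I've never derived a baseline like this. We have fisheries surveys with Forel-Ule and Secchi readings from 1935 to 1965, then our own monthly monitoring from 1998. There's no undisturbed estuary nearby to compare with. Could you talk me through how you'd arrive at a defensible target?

I'd use the 1935 to 1965 surveys as a historical baseline, checking catchment records for sewage, drainage and dredging, since those years may already have been degraded.

- Check each year for classes 12-21 in turbid water (Secchi roughly 2 m or less). Crews carrying only the Forel set (1-11) couldn't record brown, which would make your target too green. If those classes are nearly absent where comparable modern samples often reach them, exclude that whole period's colour, using Secchi if too little remains.
- Match old and modern readings by location, season and, where possible, tide and salinity, because freshwater strongly affects colour.
- For each estuary, take the median and spread of Forel-Ule and Secchi from the least disturbed years, bootstrapping whole years for uncertainty.
- Check whether colour was read over a submerged disc in both periods, and run paired readings if methods differ.

A reasonable target is a five-year median within the historical interquartile range. Use your monitoring to judge how much of the gap reflects manageable pressures. Where old data are sparse, model colour at reduced pollutant loads, and label that target provisional.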